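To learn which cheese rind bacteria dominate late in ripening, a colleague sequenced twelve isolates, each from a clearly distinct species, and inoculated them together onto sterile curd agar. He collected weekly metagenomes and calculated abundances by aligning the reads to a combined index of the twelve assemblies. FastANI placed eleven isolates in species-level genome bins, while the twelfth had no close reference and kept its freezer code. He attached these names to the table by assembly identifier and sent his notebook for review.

The point to establish in review is where the table's row identities came from. Had they come from MetaPhlAn, they would reflect marker genes, which can point to a different bin from an isolate's nearest whole-genome match. Attaching isolates by FastANI name could then produce false absences or borrow another bin's values. That would call for running simulated isolate reads through the profiler to learn its labels.

His abundances were calculated against the twelve assemblies themselves. The genome that received the reads is the genome of the isolate in the freezer, so there are no separate labels to reconcile. Joining by assembly identifier is correct, and no simulation is required.

The unnamed isolate also stays in. Lacking a close public reference does not prevent reads from aligning to its own assembly, and its freezer code is an adequate label.

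He should proceed as intended, plotting the twelve abundances by week and comparing their ranks in the final samples. The notebook's join is approved as written.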